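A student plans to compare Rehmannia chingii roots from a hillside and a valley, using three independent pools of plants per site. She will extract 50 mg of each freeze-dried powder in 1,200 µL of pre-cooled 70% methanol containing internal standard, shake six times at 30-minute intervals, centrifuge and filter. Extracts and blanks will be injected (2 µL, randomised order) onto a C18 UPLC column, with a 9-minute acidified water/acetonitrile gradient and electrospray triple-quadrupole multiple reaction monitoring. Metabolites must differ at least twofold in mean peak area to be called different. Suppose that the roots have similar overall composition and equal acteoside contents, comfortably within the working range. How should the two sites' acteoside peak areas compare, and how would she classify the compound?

Equal acteoside contents, extracted from equal dry masses into equal volumes, should give equal concentrations in the vials, so the question is whether anything could make the response differ twofold by site.

Electrospray sensitivity and retention can drift between injections. However, six extracts plus blanks on a 9-minute gradient take only a couple of hours, over which I would expect roughly 5 to 15% variation. Randomising the order makes alignment with site unlikely, and the internal standard would expose a large shift. That falls well short of twofold.

Co-eluting compounds could also suppress acteoside's ionisation, but they would have to halve its response at one site relative to the other. With similar overall composition and identical preparation, suppression should be much the same in both and cancel in the comparison.

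She should see similar mean acteoside peak areas, with a hillside-to-valley ratio near 1, roughly 0.8 to 1.25 allowing for ordinary scatter. That is comfortably inside her cut-offs of 0.5 and 2, so she would correctly classify acteoside as not different between the sites.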